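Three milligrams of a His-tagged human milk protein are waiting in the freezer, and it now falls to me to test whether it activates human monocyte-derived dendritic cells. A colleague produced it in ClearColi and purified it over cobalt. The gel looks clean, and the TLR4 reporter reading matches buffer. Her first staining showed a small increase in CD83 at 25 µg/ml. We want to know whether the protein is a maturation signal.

The natural first move is a dose curve with more donors, perhaps after a longer column wash. But bacterial stimulants would rise with the dose too, and they can survive overnight washing. They are probably TLR2-activating lipoproteins, which our reporter cannot see.

So I'll use polymyxin B resin despite the strain's endotoxin-free reputation. After dialysis into phosphate-buffered 150 mM NaCl, pH 7.4, protein at 1 mg/ml will tumble for 8 hours at room temperature with 200 µl of resin per milligram, prewashed twice in endotoxin-free PBS. The recipe rests on little evidence, so I'll check recovery on a small aliquot. Bead removal, sterile filtration and a new concentration reading follow.

The choice of test cells matters just as much. I need THP-1 NF-κB reporters with added TLR4, MD2 and CD14, because sensitivity to synthetic lipopeptide does not guarantee sensitivity to these contaminants. I'll titrate treated and untreated protein equally, looking for baseline signal at 25 µg/ml. Even then, I'll credit the protein with maturation only if a mammalian-expressed version agrees.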